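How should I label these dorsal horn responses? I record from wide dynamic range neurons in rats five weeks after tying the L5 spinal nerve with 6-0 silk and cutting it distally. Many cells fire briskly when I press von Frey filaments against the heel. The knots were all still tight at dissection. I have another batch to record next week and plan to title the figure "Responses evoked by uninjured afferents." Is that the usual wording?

Five weeks is long enough for L5 to have reconnected. Its axons can skirt a tight knot, often as a barely visible translucent strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. In your next batch, inspect the ligature's ventral side, then record before and after severing the stump and all regrowth at the original injury. Lastly, confirm that sciatic stimulation no longer activates the L5 root. Cutting also removes most spontaneous L5 firing, which could shift excitability. Label your existing data "spared and possibly regenerated afferents."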